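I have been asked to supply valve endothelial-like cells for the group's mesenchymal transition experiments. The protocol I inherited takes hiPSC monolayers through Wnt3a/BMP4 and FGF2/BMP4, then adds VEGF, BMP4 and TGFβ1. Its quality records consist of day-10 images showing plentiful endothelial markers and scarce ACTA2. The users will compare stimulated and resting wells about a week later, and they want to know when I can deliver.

What they need is resting wells that are still endothelial at harvest, and these images cannot promise that. Such cells can slide into a mesenchymal state by day 16, with BMP4 and TGFβ1 the likely culprits. I will drop both from specification, use 100 ng/mL VEGF alone in E6 from day 4, and keep resting wells at that concentration throughout. Since labs disagree about stability, I will deliver only after a pilot shows that our unstimulated day-16 cells still have their cobblestone shape, PECAM1 and nuclear NFATC1.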